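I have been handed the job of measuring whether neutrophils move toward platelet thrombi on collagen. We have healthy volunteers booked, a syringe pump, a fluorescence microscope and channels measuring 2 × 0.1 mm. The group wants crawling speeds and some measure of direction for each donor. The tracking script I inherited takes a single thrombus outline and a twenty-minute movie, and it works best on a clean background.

Switching to buffer would suit the script, but it would slow healthy cells and erase their upstream preference. So would pausing the pump. The likely cue is a plume from growing thrombi, although that remains a model. I need blood flowing in every frame, so the script must accept outlines that change over time.

I'll coat with 0.2 mg/mL fibrillar collagen and use hirudinated blood within three hours, labeled directly with 1 µM DiOC6 and 2 µg/mL Hoechst. At 100 s⁻¹, flow equals shear × width × height²/6, or 20 µL/min. Ten minutes of growth and twenty of filming take 0.6 mL plus dead volume, all loaded beforehand.

After separating out rollers by their tracks and speeds, I'll extract crawling speed, step angles and distances from cell centers to the nearest current thrombus edge. Each donor gets equally many random tracks, matched in length and speed and scattered over the same field. I'm looking for upstream bias and closer proximity than chance. One extra channel, washed, will show me how much slowing buffer causes here.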